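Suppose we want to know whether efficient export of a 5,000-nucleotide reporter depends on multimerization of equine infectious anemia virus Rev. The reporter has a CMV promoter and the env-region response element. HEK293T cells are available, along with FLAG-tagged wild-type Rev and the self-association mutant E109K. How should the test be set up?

Any argument from one mutant risks crediting one function with the work of two, since a single change can damage both. Mutations meant to deafen the bacterial enzyme ThsA to its signal can activate it in leaves, possibly by breaking a restraint too.

Such confusion requires a second defect. Rev L95D has one, poor nuclear localization, and so overstates the need for multimers. Our mutant, however, is E109K, which localizes normally and still binds the response element and the export receptor CRM1.

The ordinary comparison will therefore serve. Transfect wild type, E109K or empty vector at several doses, and measure cytoplasmic, nuclear and total RNA. Expect reduced export, and attribute it to weakened multimerization for this long transcript. Shorter ones may be more tolerant.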